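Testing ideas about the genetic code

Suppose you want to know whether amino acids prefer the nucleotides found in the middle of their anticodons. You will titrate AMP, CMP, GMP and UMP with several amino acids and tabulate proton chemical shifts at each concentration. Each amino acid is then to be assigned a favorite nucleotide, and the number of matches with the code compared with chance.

A quick analysis using one peak per nucleotide could count matches that belong to the choice of peak. In phosphate buffer with magnesium at 298 K, H8 can make AMP glycine's strongest partner while H2 makes it the weakest. AMP's protons also disagree with aspartate, although UMP still tends to win there. Establish each preference before counting it.

Begin with all resolved, nonexchanging protons, seeking at least two per nucleotide. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is amino acid concentration, δ₀ the free shift and Δδmax the limiting change. Substitute the quadratic binding equation unless Kd greatly exceeds the nucleotide concentration. Straight lines supply only Δδmax/Kd and cannot support a ranking alone.

Measure noise in matched replicates without amino acid. Then plot each log Kd, with its bootstrap interval, against the largest observed shift change, marking curves that saturate.

This plot locates disagreement without explaining it. Small or nearly linear responses constrain fits poorly and often yield extreme values. For AMP, however, the cause is unsettled, as even curves that appear to flatten early can disagree. Additional sites and changes in magnesium binding or phosphate protonation are possibilities. The same decision rule applies whichever is responsible.

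When large, saturating responses conflict, present each proton separately and examine pH, magnesium and referencing. When protons agree, or only poorly constrained ones deviate, rank by a single Kd fitted jointly, allowing each its own δ₀ and Δδmax. Display the individual spread, and never average unfiltered constants. Joint fitting matches independent measurements for cyclodextrins and improves precision for proteins, but its accuracy for these pairs is not established.

Finally, rerank with each proton omitted. If no well-constrained curve remains, that omission is uninformative, and the value should be described as resting on one proton. If an informative omission reverses the order, label the ranking probe-dependent, identify the proton and use another technique before scoring it. Enter a favorite in the anticodon test only when its advantage exceeds its uncertainty and withstands every informative omission.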